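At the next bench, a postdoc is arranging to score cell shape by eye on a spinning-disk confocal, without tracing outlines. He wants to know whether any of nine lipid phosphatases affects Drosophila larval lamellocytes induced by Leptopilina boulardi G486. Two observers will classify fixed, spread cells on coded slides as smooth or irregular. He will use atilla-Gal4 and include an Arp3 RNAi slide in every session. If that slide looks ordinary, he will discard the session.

Replace the Arp3 slide with frl RNAi before any session is judged. Arp2/3 or WAVE knockdown deforms plasmatocytes, but lamellocytes keep their normal appearance, so his rule would discard good sessions. Weak knockdown is not the explanation: lamellocytes look normal with WAVE depleted, and also after treatment with the Arp2/3 inhibitor CK-666. Neither a better microscope nor blinding changes this. Knockdown of frl, Rac2 or Cdc42 gives the stellate cells that his observers need as a reference.

I would also make Tep4-Gal4 the driver. It is easily passed over as a progenitor tool, but it drives stronger reporter expression in lamellocytes than atilla-Gal4, and its RNAi largely removes Frl from them. His atilla-Gal4 might knock genes down equally well, but Tep4-Gal4 is already known to do the job.

He should cross Tep4-Gal4 at 25°C to two lines per phosphatase, plus frl and luciferase RNAi, and spread all samples for one hour. The observers should score only Atilla-positive cells, and keep each session in which the frl slide has clearly more irregular cells than the luciferase slide.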